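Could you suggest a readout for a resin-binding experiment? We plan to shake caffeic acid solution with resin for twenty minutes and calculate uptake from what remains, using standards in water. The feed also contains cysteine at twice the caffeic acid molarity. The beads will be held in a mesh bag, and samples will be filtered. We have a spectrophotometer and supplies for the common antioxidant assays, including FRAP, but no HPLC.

Stray resin scattering light would be most people's first concern, but your bag and filter take care of that.

I'd look instead at the difference between your standards, which hold one reactive substance, and your samples, which hold two. A calibration transfers only if the analyte gives the same signal per mole in both. A companion can change that yield by joining in the detection chemistry, even when it gives almost nothing alone.

Cysteine does this to caffeic acid in FRAP. You would overestimate what remains and underestimate binding, perhaps even calculating negative uptake for a useful resin. If the resin also binds cysteine, the error will shift during the experiment, so dividing by the feed reading won't reliably cancel it.

Two moles of thiol per mole of phenol roughly double the response of gallic acid, and your pair can read nearly five times the sum of its parts. Reactions between the thiol and oxidised phenol may be responsible, but a simple recycling calculation is likely to leave much of this bias uncorrected.

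You can use FRAP if you first mask the cysteine with mercury(II) acetate, at about 2.5 moles per mole of thiol. As you won't know how much thiol survives the resin, run a dose series and choose the clear plateau. Below one equivalent masking is incomplete, and above 2.5 the solution clouds, both of which raise the reading. Handle the mercury as highly toxic and collect it as hazardous waste. Calculate uptake only after confirming that it leaves the blank alone and brings a standard mixture within about 10% of plain caffeic acid.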